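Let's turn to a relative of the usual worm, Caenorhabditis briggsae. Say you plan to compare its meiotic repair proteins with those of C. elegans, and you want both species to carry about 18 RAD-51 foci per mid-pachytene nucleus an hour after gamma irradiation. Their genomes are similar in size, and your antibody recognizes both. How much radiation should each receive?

Similar genomes tempt you to use one break yield, 2.3 per nucleus per Gy, and give both about 8 Gy. Yet that calculation undershoots even in C. elegans. In wild-type hermaphrodites, each Gy between 10 and 30 adds about 0.7 mid-pachytene foci, around a third of the forecast. That result isn't uniform across laboratories, and whether it extends to C. briggsae is unproven.

So start by building a curve for each species. Give young adults of matched stage 0, 10 and 30 Gy, fix at one hour, stain them side by side, and count about six gonads per dose per species.

If your C. elegans slope is around 0.7, subtract five background foci from 18 and divide by 0.7. That gives about 19 Gy as a first attempt. Otherwise, use the curve itself, as you will for C. briggsae in any case.

Should the slopes differ, you have a difference in foci, which doesn't establish a difference in breakage. Give each species the dose at which its own curve reaches 18, even if that takes two separate exposures.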